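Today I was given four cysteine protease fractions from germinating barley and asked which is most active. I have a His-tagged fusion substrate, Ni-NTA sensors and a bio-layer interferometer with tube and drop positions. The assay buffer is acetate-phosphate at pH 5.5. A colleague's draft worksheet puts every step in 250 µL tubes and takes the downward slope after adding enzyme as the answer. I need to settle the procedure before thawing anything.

That slope would include intact substrate slipping off the nickel, because His tags bind weakly at this pH. Even a dead fraction could look active. In a 4 µL drop the net loss should essentially stop, probably through rebinding, so I'm moving the last wash and the digestion there.

With one buffer throughout and shaking at 2200 rpm, I'll take a 30-second tube baseline and load to saturation in a drop, starting with 14 µM for 60 seconds. Next comes a 60-second tube wash, which I won't prolong just because it is still falling. Then I'll wash for 30 seconds in a fresh drop, let the transfer shift settle, and swap in 4 µL of diluted fraction.

My rate is −Δsignal/Δtime over roughly 2 to 10 seconds, minus the drop blank. Subtracting tube drift would overcorrect. I'll keep loading equal and choose dilutions where rate tracks enzyme concentration.

Drop stability rests on only a little evidence, so I'll first confirm that buffer and inhibited fractions give level traces. No drop should run beyond about five minutes.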